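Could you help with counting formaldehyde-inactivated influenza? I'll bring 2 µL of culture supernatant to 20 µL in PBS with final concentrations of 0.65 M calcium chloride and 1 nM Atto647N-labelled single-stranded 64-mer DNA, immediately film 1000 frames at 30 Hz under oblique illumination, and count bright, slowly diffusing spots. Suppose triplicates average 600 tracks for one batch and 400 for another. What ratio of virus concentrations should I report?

Consider what a DNA molecule meets when you mix this sample. It is supposed to encounter calcium and a viral envelope, and become concentrated there with enough other strands to make a bright spot. Could calcium condense it without virus? A short, single-stranded oligonucleotide at 1 nM is very dilute, and calcium is a poor condensing agent, so that alone is unlikely to supply hundreds of tracks.

However, the DNA also meets the phosphate in your PBS. Standard PBS contains about 10 mM, leaving several millimolar after the additions, alongside 650 mM calcium. That is far beyond calcium phosphate solubility. Within seconds, mineral particles should start forming, and DNA binds them readily, as it does in calcium phosphate transfection, which uses considerably less of both ions. During transfer to the slide and the 33-second movie, those particles will grow, clump and settle. Many will be bright and slowly diffusing, exactly what you are counting.

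Meanwhile, a virion must compete with the mineral for DNA and may itself become trapped in a clump. This is unlikely to be a small background. Your supernatant contributes only 2 µL, whereas the whole mixture holds enough phosphate to form roughly ten micrograms or more of solid. Counts could depend mostly on mixing, timing and medium composition, even with agreeing triplicates, and subtracting a blank would not recover the lost virions.

I would not report a virus ratio from these data. The track ratio is 1.5, but it probably reflects precipitate to a large extent. Repeat with a phosphate-free diluent, such as HEPES-buffered saline, and buffer-exchange the supernatants if their own phosphate or bicarbonate causes background. Include identically treated uninfected supernatant, which also accounts for labelled vesicles, and confirm that counts scale with dilution. Then report the ratio of background-subtracted counts. A virus-free sample of your current PBS mixture should quickly reveal the problem.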